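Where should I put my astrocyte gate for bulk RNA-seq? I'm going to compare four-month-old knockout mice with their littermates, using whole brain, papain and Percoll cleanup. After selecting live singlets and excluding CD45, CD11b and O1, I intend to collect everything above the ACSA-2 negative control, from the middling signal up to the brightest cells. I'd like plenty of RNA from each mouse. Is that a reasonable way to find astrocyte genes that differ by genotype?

The middling signal is the part to leave out. Adding those ACSA-2-intermediate events to the high cells raises neuronal and endothelial markers, even with all your exclusions. Adult neurons do survive poorly, but you sequence any RNA that lands in the tube.

Keep your upstream gates, draw separate intermediate and high gates, and confirm that they differ on forward versus side scatter. Collect only the high cells, by the same criteria for both genotypes.

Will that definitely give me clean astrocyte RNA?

Not completely clean. It lowers both signals, but expect very low, detectable marker levels. The evidence is limited, and neither the size of the improvement nor the cost in astrocytes is established. Run a qPCR pilot on high-only, high-plus-intermediate and unsorted samples, and record yields. If neither sort depletes the contaminant markers well, review your preparation and gates.

After sequencing, compare log2 transcripts per million for Aldh1l1, Slc1a2 and Aqp4 against Tubb3, Dcx and Reln, and against Pecam1 and Tie1. Add Snap25 and Syt1, since Dcx and Reln miss many neurons. Sort high-only, and compare genotypes once both unwanted signals are confirmed low.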